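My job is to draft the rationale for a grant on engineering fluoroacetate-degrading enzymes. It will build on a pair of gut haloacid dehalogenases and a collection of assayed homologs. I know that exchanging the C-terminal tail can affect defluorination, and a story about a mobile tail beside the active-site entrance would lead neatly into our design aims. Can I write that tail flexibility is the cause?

No, that claims more than a swap can tell me. I can state that in one homolog pair, the inactive enzyme only dechlorinates when given its partner's active site, and gains weak defluorination when it also receives the final 41 residues. Residues outside the active site therefore help determine defluorination in that pair.

Flexibility is one candidate explanation, but a tail that helped the protein fold, or sped up all its reactions, could equally lift fluoride release above detection. I should propose measuring folding and chloroacetate turnover alongside defluorination, and looking for a similar tail effect in other homologs.

Nor can I rest the design aims on pocket size in substrate-free simulations or on ancestry, since neither sorts defluorinators from nondefluorinators. I'll propose a classifier built from our complete assayed sequences, to be used first if it outranks nearest-homolog prediction on excluded clusters and enriches for hits in a small controlled assay panel.

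The tail's contribution goes into the background as fact, and flexibility goes into the aims as a hypothesis.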